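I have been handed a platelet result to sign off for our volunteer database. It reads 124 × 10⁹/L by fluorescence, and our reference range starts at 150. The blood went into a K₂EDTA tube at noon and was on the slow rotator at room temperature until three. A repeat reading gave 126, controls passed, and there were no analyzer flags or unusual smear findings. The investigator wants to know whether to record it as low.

Do the three hours of turning change my reading? They would with citrate, where gentle rotation promotes clumping and takes about 30% off the count, roughly double the loss at rest. Magnesium sulfate loses a similar share when rotated, although it holds well upright. With either of those, I would suspect that a result in the 120s had started out normal.

This tube is EDTA, however, and EDTA counts barely shift over three hours of rotation. Some people's platelets do clump in EDTA itself, but neither the analyzer nor the smear gives me a reason to suspect that here.

I therefore have no handling loss to add back. The 1.1 multiplier does not apply either, since it accounts for the liquid in a citrate tube. Dividing by 0.70 would turn a credible low result into a falsely reassuring one.

The repeat agrees and the controls are acceptable. I will sign off 124 × 10⁹/L as measured, mark it as mildly low, and tell the investigator to follow our ordinary procedure for an out-of-range result.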